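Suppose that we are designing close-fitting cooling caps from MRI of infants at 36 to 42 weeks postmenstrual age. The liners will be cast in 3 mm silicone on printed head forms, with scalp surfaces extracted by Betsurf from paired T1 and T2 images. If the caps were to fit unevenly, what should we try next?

Before altering the liner, notice that two images have a say in a single outline. When one is less distinct, a compromise between them can be worse than the clearer image alone. Neonatal scalp has poorer contrast on T2, which probably leads the fit astray. False bulges would become gaps and false dents would become pressure points, and we might blame the casting.

Giving Betsurf the T2 can substantially worsen the outer scalp at all these ages. Removing it helps, but can still leave isolated errors of a centimetre, so try automatic T1 thresholding, which has similar average accuracy to T1-only Betsurf and much smaller extremes. Fill the head mask in three planes and take its boundary. Compare both T1 methods with manual tracings and, if their means are close, print new forms from the one with the smaller 95th-percentile and maximum errors.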